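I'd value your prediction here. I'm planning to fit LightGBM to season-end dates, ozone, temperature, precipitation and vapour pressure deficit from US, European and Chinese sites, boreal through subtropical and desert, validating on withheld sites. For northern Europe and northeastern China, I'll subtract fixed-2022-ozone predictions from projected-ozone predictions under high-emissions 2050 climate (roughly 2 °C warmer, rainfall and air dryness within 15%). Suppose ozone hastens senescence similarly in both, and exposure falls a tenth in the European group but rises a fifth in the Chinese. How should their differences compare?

Both predictions use the same 2050 climate, so their difference isolates the fitted response to changing ozone. If ozone hastens senescence, lower exposure gives a later season end and higher exposure an earlier one.

One concern is that trees cannot extrapolate, and return boundary values beyond their training range. For that to matter, many target sites would need future climates unlike anything sampled. These are cool regions, however, and the training set extends to subtropical and desert sites. Warming of 2 °C and moisture changes within 15% should leave them among existing analogues. Any purely additive climate error also cancels in the subtraction.

A second concern is the stepwise ozone response. A small European reduction may cross few splits, and the most polluted Chinese sites could reach the top of the sampled range. This may flatten individual estimates, but many trees averaged over many sites should preserve the regional signs.

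For size, similar sensitivity means similar days per unit of exposure, so the percentages must be applied to their baselines. Equal baselines would give a twofold contrast. If Chinese exposure starts roughly two to three times higher, the contrast becomes roughly four to sixfold.

The expected result is therefore a small positive difference in northern Europe, meaning slightly delayed senescence, and a larger negative difference in northeastern China, meaning earlier senescence. The Chinese shift should be about twice as large at equal baselines, and probably several times as large in practice.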